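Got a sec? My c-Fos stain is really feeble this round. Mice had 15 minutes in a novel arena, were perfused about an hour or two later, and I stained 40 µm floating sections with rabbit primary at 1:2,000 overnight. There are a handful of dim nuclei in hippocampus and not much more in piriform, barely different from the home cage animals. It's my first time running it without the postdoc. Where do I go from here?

I'd suspect the staining first, since piriform usually shows clear c-Fos after exploration, and your timing is fine. Run spare sections alongside a known positive from the postdoc's tissue.

- If both are weak, try a fresh primary aliquot at 1:500 and 1:2,000 for 48 hours at 4°C, rocking with 0.3% Triton. Check the secondary and imaging settings against the postdoc's, who may also have used amplification. For DAB, use fresh peroxide and keep azide out of the HRP steps.
- If only yours are weak, suspect fixation, especially postfixing well beyond overnight. Try citrate, pH 6, at 80°C for 30 minutes.
- If yours stay weak despite that, check the actual perfusion times and whether the arena was truly new. Aim for 90 minutes next round.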